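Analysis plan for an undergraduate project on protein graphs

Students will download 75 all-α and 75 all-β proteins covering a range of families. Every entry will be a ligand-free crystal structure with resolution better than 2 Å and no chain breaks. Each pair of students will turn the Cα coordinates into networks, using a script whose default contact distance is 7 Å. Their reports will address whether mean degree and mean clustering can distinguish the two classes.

We will treat contact distance as a variable and test 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å. The default alone would lead students to dismiss two useful statistics, because the classes overlap at 7.0–8.5 Å but separate near 5.5 Å. Shorter is not always better: at 5.0 Å, clustering is almost zero and the classes swap positions without separating clearly.

At each distance, students will link all closer Cα pairs, including consecutive residues. They will compute mean degree as twice the number of links divided by the number of residues. They will compute mean clustering by averaging 2t/[d(d−1)] over residues, with d neighbours and t links among those neighbours.

They will then fit a logistic regression on the two statistics and score it on families withheld from fitting. We anticipate about 90% accuracy or better near 5.5 Å, though unfamiliar families may score lower.

Each report will plot accuracy against distance and base its answer on the window where accuracy remains high.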